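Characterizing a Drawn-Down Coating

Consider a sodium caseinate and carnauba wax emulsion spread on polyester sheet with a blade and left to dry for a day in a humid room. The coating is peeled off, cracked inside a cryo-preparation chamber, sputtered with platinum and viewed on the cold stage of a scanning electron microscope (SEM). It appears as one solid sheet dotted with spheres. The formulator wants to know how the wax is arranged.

A cold stage preserves the fracture, but the image still records mainly its shape. Neighboring zones of wax and protein may break without leaving a visible boundary. Spheres in the interior are therefore compatible with wax layers at both faces, and locating the wax requires contrast that follows composition.

1. Dissolve a fat-soluble dye, such as Sudan III, in the molten wax before emulsifying. Spread and dry the coating as before, and prepare one without wax.
2. Hold spare dyed emulsion at the drying temperature for at least the drying time. A colored cream warns of separation, but does not predict which face will collect more wax.
3. Cut cross-sections and view them at about 200× by differential interference contrast light microscopy. This is the decisive step. Look for colored bands along both edges, using the wax-free coating to recognize optical edge effects.
4. Examine the exposed face and the polyester-contact face separately by SEM at about 1000–2500×. Search several fields for porous crusts or irregular deposits on protein particles, because coverage may be patchy. The underside can carry the thicker layer.
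5. Compare water contact angle, gloss and water vapor permeability with the wax-free coating. A higher angle, duller finish and lower permeability support surface enrichment, although roughness and lipid chemistry also influence them.

Bands together with internal spheres indicate a partly stratified coating containing some dispersed wax. Reserve "dispersed" for dye spread through the thickness with consistent surface findings. A missing wax carbonyl peak in a surface infrared spectrum cannot rule out layers. If only fracture images exist, state that surface enrichment remains possible, and draw no conclusion about emulsion stability.

The evidence for overlooked layers is narrow and qualitative. Quick drying, fine droplets or emulsifiers may produce true dispersion, so apply these checks to your own formulation.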